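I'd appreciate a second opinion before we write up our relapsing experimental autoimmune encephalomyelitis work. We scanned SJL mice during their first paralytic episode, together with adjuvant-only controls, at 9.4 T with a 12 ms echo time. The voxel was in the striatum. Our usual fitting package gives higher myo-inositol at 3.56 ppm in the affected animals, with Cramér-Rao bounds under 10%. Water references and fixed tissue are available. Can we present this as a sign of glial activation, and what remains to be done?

Go ahead and report increased myo-inositol, consistent with glial activation. That reading becomes unsafe in mouse lumbar spinal grey matter, where abundant glycine appears to make up the bulk of the same peak and can be mistaken for myo-inositol. Your voxel was striatal, and glycine is low in the forebrain, so the standard assignment stands.

First, finish your normal quality review. Make sure that linewidths are comparable between groups, that residuals are flat, and that the fit describes myo-inositol's 4.06 ppm resonance as well as its main peak. Your error bounds are already comfortably acceptable, though you should state any exclusions.

Next, use the water references to establish that creatine does not differ between groups. You can then present myo-inositol/creatine for the individual animals, with the group difference and its confidence interval.

Finally, if you want to say that glial activation actually occurred, stain striatal sections for GFAP and Iba1, because spectroscopy only points to it indirectly. Nothing you describe calls for rescanning or a special analysis.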